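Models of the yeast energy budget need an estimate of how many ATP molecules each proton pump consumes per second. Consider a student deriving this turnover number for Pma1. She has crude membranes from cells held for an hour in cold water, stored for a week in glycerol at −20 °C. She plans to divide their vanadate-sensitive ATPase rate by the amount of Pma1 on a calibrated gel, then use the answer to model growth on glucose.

Her numerator may contain no detectable Pma1 activity, although the gel still counts the protein. Glucose withdrawal removes around 80% of activity and frozen storage around half, even with glycerol, potentially leaving only oligomycin-sensitive background.

She should assay new, unstarved membranes on their preparation day. Barring oligomycin-resistant transporters, the correct numerator is the activity blocked by 400 µM vanadate minus that blocked by 40 µM oligomycin. Dividing nmol/s by nmol Pma1 then gives turnover, provided the signal exceeds replicate scatter. These losses are thinly documented, and comparing fresh and thawed portions will show her own storage loss.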